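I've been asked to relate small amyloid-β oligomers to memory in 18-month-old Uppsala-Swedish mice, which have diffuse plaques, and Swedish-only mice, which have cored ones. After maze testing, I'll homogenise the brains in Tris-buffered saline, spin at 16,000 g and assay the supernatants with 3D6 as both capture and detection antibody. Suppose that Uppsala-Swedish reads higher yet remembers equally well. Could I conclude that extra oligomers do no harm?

Most people would worry about monomers, but a monomer has only one 3D6 site and cannot complete this sandwich.

What bothers me is comparing groups after throwing part of each sample away. If their targets are differently placed, unequal recovery passes for biology. In crabs, a molting hormone sits in small, easily lost parts of its storage organ, so incomplete dissection can imitate hormone release.

My discard is the pellet. It should take most dense cores, while diffuse plaques probably break into pieces that stay suspended. Uppsala-Swedish can therefore read higher despite having less total amyloid-β and fewer small oligomers, and I would be acquitting an excess that never existed.

So I couldn't conclude that. I'll split each supernatant, spin half at 100,000 g, and assay both halves in dilution series. I expect the ranking to reverse, and I'll compare memory with the high-speed values.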